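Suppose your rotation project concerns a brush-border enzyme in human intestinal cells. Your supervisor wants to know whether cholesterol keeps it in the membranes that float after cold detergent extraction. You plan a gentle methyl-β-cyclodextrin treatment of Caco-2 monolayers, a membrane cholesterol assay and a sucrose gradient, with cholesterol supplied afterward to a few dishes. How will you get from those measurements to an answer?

You might let the assay tell you whether treatment worked, and the rescue tell you why. Both can mislead you. In mouse N2a cells, gentle cyclodextrin can move proteins out of the floating fractions with no visible fall in bulk cholesterol. Phosphatidylcholine and sphingolipids lose share, and yet supplying cholesterol brings the proteins back. Perhaps those other lipids matter, or perhaps the assay misses cholesterol taken from the surface. That question is unsettled.

Not every lab gets the same result, and yours are different cells, so look for it yourself. Above all, run the gradient however the cholesterol assay turns out. Set up four groups: vehicle, cyclodextrin, add-back, and equal recovery time without cholesterol. In each, measure your enzyme's floating share and all three lipids per milligram of protein.

Now choose your claim. If the enzyme moves, cholesterol alone drops, and add-back restores both when waiting does not, you have support for cholesterol loss. If it moves under any other pattern, tell your supervisor that its flotation is cyclodextrin-sensitive.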